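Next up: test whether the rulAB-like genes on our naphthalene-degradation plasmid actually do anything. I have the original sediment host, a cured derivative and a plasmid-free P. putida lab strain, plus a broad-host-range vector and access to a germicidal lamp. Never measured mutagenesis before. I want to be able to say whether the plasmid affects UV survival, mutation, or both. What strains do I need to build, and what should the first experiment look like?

I would build four strains: the cured derivative and the P. putida lab strain, each carrying either empty vector or vector with rulAB. Clone both genes with about 300 bp upstream to retain the native promoter and LexA box, and check the sequence for frameshifts. Original versus cured host tests the plasmid, while rulAB versus empty vector tests the genes. Start with the original and cured pair while you clone, after confirming that both are rifampicin sensitive.

Make the first experiment a survival curve. Wash mid-log cells, resuspend in saline at an OD600 of about 0.1, and irradiate 5 ml in a 9 cm dish with the lid off and gentle swirling. Warm the lamp for 15 minutes, shield your eyes and skin, and try 0, 2, 5, 10, 20, 40, 80 and 160 J/m² at 254 nm. Without a meter, fix the distance at about 50 cm and try 0 to 120 seconds in doubling steps from five, raising the lamp if five seconds already kills heavily. Spot tenfold dilutions on LB, working in dim light and incubating in foil to prevent photoreactivation.

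Next, measure mutation at three or four shared doses, from one that barely kills to one giving roughly 10% survival in the cured strain. Include the low end because pseudomonads can be UV sensitive even with rulAB, and too high a dose can hide induction, probably by killing the would-be mutants. Add 1 ml of treated or untreated cells to 9 ml of LB and grow overnight in the dark at 28°C so that mutations are fixed and expressed. Plate 100 µl, neat and tenfold concentrated, on rifampicin at 100 µg/ml, and dilutions on plain LB. Count at 48 hours and divide resistant colonies by viable cells, allowing for dilution. Use at least five independent cultures per strain and compare medians, because spontaneous jackpots distort means. Expect untreated frequencies around one in ten million to one in a billion.

Score the two outcomes separately at each dose, since these genes can raise mutagenesis while barely changing survival. Some induction can occur without them. If the cloned genes restore what curing removed, you have good evidence. If they don't, reintroduce the whole plasmid to check whether curing changed the host.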